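An inhibitor's effects can spread to the process next door, and we then blame everything on the process we aimed at. Put streptomycin on a leaf to stop repair of its photosynthetic machinery, and you also slow clearance of a protective pigment. The link seems indirect and remains unproven, but you now have two altered processes, and your routine fluorescence reading may not warn you.

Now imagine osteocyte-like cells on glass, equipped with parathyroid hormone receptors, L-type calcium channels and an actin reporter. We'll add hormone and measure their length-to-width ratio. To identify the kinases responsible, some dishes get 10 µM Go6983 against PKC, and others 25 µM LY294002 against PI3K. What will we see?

Again we're reading a whole cell's behaviour through one drug at a time. Both should stop elongation, and you'll want to draw two arrows. But next door, where the leaf had its pigment, these cells have a channel that both drugs reportedly affect. Both arrows could be wrong for one reason.

More dishes, healthy cells and convincing phosphorylation blots won't tell you. So change the chemistry: wortmannin and a PKC-zeta pseudosubstrate leave elongation intact. Try an activator: PMA doesn't induce it. Block the channel: nifedipine and diltiazem prevent it, though at high doses that keep the explanation provisional. Run those arms, verify that the ineffective drugs were active, and meanwhile leave both kinases unassigned.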